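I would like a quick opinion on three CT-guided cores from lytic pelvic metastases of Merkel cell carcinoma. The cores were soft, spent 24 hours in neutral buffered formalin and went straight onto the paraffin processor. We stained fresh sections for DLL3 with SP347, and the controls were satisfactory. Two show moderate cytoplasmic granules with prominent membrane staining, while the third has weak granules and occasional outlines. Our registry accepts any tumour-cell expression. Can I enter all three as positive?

Your cores went straight from formalin to processing, so although they came from bone, they were never decalcified. False membranous SP347 staining is a concern after a day or two in formic/hydrochloric acid, when a membranous-only result should be held as indeterminate. That cause is absent here.

Enter all three as positive. Granular cytoplasmic staining is the expected pattern, membrane staining can accompany it in routinely processed tumour, and the weak case meets your any-expression rule. Record the two compartments, intensity and percentage of stained cells as usual. You need no further tissue or special controls.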